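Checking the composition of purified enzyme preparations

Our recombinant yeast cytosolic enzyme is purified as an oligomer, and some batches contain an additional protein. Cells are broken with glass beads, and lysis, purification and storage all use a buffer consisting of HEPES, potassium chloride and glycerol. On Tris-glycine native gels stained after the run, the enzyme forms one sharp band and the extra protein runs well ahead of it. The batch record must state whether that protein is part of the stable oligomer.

Read the gel in the ordinary way. Absence from a native band can mislead with membrane complexes, because the detergent used to extract them may strip a subunit while the others stay together. Those samples need a detergent dilution series before anything is excluded. This enzyme never meets detergent, so there is nothing to titrate, and the routine check is sufficient.

1. Thaw an aliquot on ice and centrifuge it briefly. Aggregates can trap unrelated proteins and hold them near the well.
2. Mix the supernatant with native loading buffer and leave it unheated. The oligomer should enter the gel in the state in which it was stored.
3. Load two amounts beside a clean reference batch. The lighter load gives sharp positions, the heavier one reveals minor species, and the reference identifies the enzyme band.
4. Run the gel in the cold and stain it for total protein. Cooling prevents heat from disrupting the assembly during the run.
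5. Cut the enzyme band and the faster band from a duplicate unstained lane, soak them in SDS sample buffer, and run them on a denaturing gel. Native mobility depends on charge and shape as well as size, so this step establishes which chains each band contains.
6. Repeat with an independent preparation. Complexes differ in how well they tolerate electrophoresis, and results vary between labs, so check the assignment once by size-exclusion chromatography in storage buffer.
7. If the extra protein consistently separates from the intact enzyme, record it as a co-purifying protein outside the stable oligomer. Add a polishing step if the intended assay requires higher purity.

No retagging or change of extraction conditions is needed. Limit the entry to the composition of the purified material, because this check does not address brief contacts inside the cell.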